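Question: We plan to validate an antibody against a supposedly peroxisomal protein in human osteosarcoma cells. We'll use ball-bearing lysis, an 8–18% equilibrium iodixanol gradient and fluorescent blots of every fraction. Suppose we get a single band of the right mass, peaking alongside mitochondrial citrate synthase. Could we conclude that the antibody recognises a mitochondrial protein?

Best answer: You'd be inferring shared identity from shared position. Any separation puts unrelated things together if they match in the property it sorts, here density. Peroxisomes can run close to mitochondria on your gradient, so you might reject a perfectly good antibody.

In one osteosarcoma line, finely graded differential centrifugation tells these organelles apart better, probably because it responds strongly to size. Iodixanol results do vary by lab, and a denser gradient after pelleting works well for mouse liver, so first probe your fractions for a peroxisomal marker such as PMP70.

If that also tracks citrate synthase, clear a gentle, detergent-free lysate at 200 × g, collect nine pellets up to roughly 120,000 × g, and keep the supernatant. Confirm that the markers now diverge, then compare your band across all ten fractions. Probe for ER and lysosomes too, as they can mimic peroxisomes and mitochondria respectively.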